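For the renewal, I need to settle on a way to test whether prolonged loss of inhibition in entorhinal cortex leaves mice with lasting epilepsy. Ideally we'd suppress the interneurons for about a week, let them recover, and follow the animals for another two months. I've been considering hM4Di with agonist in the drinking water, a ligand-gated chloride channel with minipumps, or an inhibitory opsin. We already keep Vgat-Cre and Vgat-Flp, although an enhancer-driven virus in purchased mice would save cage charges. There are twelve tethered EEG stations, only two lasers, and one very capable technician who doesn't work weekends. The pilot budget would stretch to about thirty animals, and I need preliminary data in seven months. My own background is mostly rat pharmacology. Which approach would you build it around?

I'd build it around hM4Di in your Vgat-Cre mice, with agonist in the drinking water. It needs no second surgery, runs on all twelve stations, and plays to your pharmacology. The main risk is that suppression fades over the week, which would make a negative result uninterpretable. Another is that Vgat knock-ins, Cre or Flp, may seize after surgery without any suppression, possibly because the insertion weakens inhibition.

Spend the first six mice on those questions. Inject Cre-dependent AAV bilaterally, starting around 200 to 300 nL per site, implant electrodes, and allow three to four weeks, recording continuous baseline video EEG after two weeks of recovery. Try CNO at about 5 mg/kg/day in light-protected bottles, weighing them to track intake. Look for EEG changes, and check in slices that agonist still suppresses the interneurons on day seven and that they fire normally after washout.

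Run the other twenty-four, all identically operated carriers, in two waves of twelve, totaling twelve hM4Di with agonist, eight fluorophore controls with agonist, and four hM4Di with plain water, randomized within litters and mixed across waves. Each wave needs a baseline week, a treatment week and eight weeks of follow-up. With two months for validation, that barely fits seven months, so inject each wave while the preceding animals are being studied. Define epilepsy beforehand, for example as two or more spontaneous seizures occurring at least a week after washout, scored blind on video EEG. Controls may meet that definition too, so compare the groups' changes in seizure frequency from baseline. If mice already seize at baseline, you can claim at most that suppression worsened epilepsy. Count interneurons at the end, since their death would change the interpretation. These numbers will show feasibility and a large effect, but won't pin down incidence.

Start dosing on a Monday so that the first days are staffed. Status epilepticus is possible, so agree on rescue criteria with your vet and arrange weekend checks.

If hM4Di fades, switch to PSAM4-GlyR with minipumps, which gives steadier dosing, but validate it too, because chloride loading can make it excitatory. An opsin is better for brief, timed suppression and impractical for a week with two lasers. If your first six seize at baseline, try the enhancer virus in purchased mice. Otherwise I'd keep it for a later move into rats, since checking its specificity now would eat up the cage savings.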